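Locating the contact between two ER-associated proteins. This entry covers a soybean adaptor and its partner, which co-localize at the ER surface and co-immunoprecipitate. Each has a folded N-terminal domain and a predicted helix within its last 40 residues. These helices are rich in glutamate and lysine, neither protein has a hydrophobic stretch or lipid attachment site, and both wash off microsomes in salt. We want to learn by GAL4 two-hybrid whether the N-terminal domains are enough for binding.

Use ordinary domain constructs. Trimming needs special care with tail-anchored proteins, whose terminal transmembrane helix may form the binding surface or position the partners. Those are tested primarily intact, with anchor deletions and anchored controls alongside. Here the helices are charged and the proteins wash off in salt, so these are peripheral proteins with no membrane anchor to lose.

1. Choose domain boundaries from alignments and predicted structures. Cut in linkers, because a cut inside a fold can destabilize the fragment.
2. Clone each N-terminal domain with a stop codon, placing the GAL4 domain at its N-terminus. Make both bait and prey versions, since fusions sometimes work in only one orientation.
3. Clone the whole proteins as references, as in any mapping experiment. A negative fragment says little unless the parent pair gives a signal.
4. Test every construct against the opposite empty vector. This identifies baits that activate the reporters alone and preys that give background growth.
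5. Include a known interacting pair and an unrelated soluble protein. These check the assay and its specificity. An anchored control is unnecessary, because there are no transmembrane helices to stick together.
6. Select yeast carrying both plasmids, then spot equal dilutions on medium lacking histidine and on medium also lacking adenine. The second selection is stricter. Use several independent transformants so that one odd colony cannot decide the result.
7. Check expression by immunoblot, because an absent fusion looks just like a failure to bind.
8. Read selective growth of the domain pair as evidence that those domains suffice. If only the whole proteins interact, extend the fragments stepwise to find the missing region. If nothing grows, leave the question open, since another plant protein may bridge the pair.
9. Confirm the mapped contact by pull-down with purified domains, which tests whether binding is direct.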